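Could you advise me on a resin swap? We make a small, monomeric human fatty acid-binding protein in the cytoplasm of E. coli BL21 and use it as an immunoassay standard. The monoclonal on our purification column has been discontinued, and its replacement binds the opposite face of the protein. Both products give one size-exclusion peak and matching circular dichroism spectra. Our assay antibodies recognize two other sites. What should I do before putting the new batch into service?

A routine lot comparison is enough. Swapping column antibodies can alter binding at distant sites when an antigen is heavily glycosylated, because each antibody may collect a different set of glycoforms. Your protein comes from BL21 cytoplasm and is not glycosylated, so there are no glycoforms to sort.

Check purity and antibody leaching, measure the concentration, and run dilution series of the old and new standards on one plate. If the curves are parallel and your controls fall within their usual limits, start using the new batch.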